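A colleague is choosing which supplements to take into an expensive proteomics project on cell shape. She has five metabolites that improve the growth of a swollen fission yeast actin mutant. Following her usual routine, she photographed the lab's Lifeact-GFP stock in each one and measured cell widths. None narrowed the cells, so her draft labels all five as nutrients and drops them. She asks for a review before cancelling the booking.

The shortlist rests on a strain that may already be partly corrected. Lifeact can improve an actin mutant's shape and conceal a supplement's contribution. Evidence for this is narrow, so she should test her own strain. She should measure calcofluor-stained mutant and wild-type cells, tagged and untagged, with and without each metabolite. If the tag changes untreated width or the response, she should choose candidates from untagged cells. Before calling any candidate a nutrient, she should delete an enzyme that degrades it. Needing more suggests nutrition, whereas stronger rescue implicates the intact molecule.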